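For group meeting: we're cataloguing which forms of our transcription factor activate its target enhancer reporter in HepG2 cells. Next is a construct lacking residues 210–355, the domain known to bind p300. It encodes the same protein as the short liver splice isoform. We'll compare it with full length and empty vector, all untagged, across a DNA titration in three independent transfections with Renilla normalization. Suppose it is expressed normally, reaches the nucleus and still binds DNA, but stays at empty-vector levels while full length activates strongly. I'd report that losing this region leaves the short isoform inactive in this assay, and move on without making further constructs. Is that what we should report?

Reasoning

I'd start with the ways a deletion can look inactive for trivial reasons. Instability, exclusion from the nucleus and loss of DNA binding are all ruled out in your scenario. There is no tag to interfere, and strong activation by full length shows that the reporter and the necessary cofactors work in these cells. The titration makes it unlikely that you missed activity through too little protein or squelching at one high dose. A Renilla artifact would have to cancel real activation across the whole series, which seems remote.

Then I'd ask whether the construct represents the isoform. An engineered deletion can create an unnatural junction or miss residues introduced by splicing, but yours encodes the same protein, so that concern disappears.

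Might the short form still do something? A protein that binds DNA without activating could compete with full length, or work with different partners at another enhancer. Neither possibility contradicts a statement about activating this reporter in HepG2. Likewise, removing 146 residues could disrupt more than p300 binding, but you would only need finer constructs to claim that lost p300 recruitment is the cause, and your catalogue doesn't depend on that.

I'd be confident reporting it and moving on without further constructs. For the slide, say that the short isoform, lacking residues 210 to 355, does not detectably activate this enhancer reporter in HepG2 cells despite normal expression, nuclear localization and DNA binding.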